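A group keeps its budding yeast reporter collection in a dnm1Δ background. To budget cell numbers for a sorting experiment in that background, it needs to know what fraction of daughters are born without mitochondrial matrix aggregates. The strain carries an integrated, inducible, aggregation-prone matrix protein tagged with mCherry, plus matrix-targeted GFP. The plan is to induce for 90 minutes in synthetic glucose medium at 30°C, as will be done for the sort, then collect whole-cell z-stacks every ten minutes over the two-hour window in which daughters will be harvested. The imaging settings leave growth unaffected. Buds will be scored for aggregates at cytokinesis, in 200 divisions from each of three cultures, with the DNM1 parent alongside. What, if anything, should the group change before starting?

The number you need is a practical one: how many daughters start life without aggregates in this strain, under the conditions of the sort. Losing Dnm1 leaves a highly connected mitochondrial network, which could change how aggregates move or stay in the mother. That would complicate a claim about normal yeast, but you will be sorting dnm1Δ cells, so its effects belong in your estimate.

The 90-minute induction could matter a good deal. A much shorter pulse might leave little aggregated protein and make nearly every daughter look clean, while a much longer one might overwhelm retention in the mother. You may be on the steep part of that curve, but the sort will sit at the same point. Likewise, the clean fraction could drift as aggregates build up or clear, and your movies cover the whole harvest window.

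Imaging every half hour would blur the moment of birth, whereas imaging every minute would add bleaching for little gain. Ten minutes is a small part of a cell cycle of roughly an hour and a half or more, so I would expect only occasional miscalls from late arrivals. Whole-cell stacks guard against foci lying out of focus, and the GFP shows whether a clean bud actually received mitochondria. You already know that the light leaves growth alone.

Slow mCherry maturation could hide the youngest protein. However, aggregates accumulating over 90 minutes should contain some mature fluorophore, and a sort using that tag faces the same lag.

As for numbers, 600 divisions give a counting uncertainty of about four percentage points either way at worst, before differences between cultures. That would be thin if clean daughters were only one in a hundred, but even that result would warn you to plan a very large harvest.

I would start as planned, with no changes. When you budget, use the lowest of the three dnm1Δ culture estimates to leave some margin. I am quite confident that this design will give you a usable fraction, although I would not predict its value from the genotype.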